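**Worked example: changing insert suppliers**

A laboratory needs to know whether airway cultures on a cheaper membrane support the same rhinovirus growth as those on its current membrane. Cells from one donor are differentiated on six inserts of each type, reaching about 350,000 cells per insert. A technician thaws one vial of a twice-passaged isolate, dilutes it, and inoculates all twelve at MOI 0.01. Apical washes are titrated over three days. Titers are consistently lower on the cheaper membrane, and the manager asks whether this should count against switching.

An infectious titer leaves out the defective particles that a virus stock also contains. When two stocks have different histories, equal infectious doses can therefore bring unequal interference, even at MOI 0.01. Comparing such stocks requires several doses, with 0.001 as the anchor, because a disadvantage found only at higher inputs probably comes from the preparation.

Here, all twelve cultures received the same dilution from one vial. Each got 3,500 infectious units and, on average, the same number of any accompanying particles per cell. The isolate's passage history is common to both groups, so unequal stock quality cannot explain their separation. The ordinary single-dose design answers the manager's question.

Analyze log titers with membrane, time and their interaction as fixed effects and insert as a random effect. Report the difference between membranes with its confidence interval. If the reduction exceeds what the laboratory can accept, it counts against switching, because cultures on the cheaper membrane yield less virus under the assay conditions tested.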